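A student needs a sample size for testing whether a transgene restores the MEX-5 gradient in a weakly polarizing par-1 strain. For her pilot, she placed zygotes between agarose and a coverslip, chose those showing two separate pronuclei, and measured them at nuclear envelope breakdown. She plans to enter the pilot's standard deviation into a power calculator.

Why might that standard deviation mislead her? Her criterion admits embryos compressed while still establishing polarity, which can add variability in weak mutants even though wild type copes.

What should she do first? She should repeat the pilot with embryos that polarized in the uterus. For every genotype, she should stage before viewing fluorescence and keep only those at maternal pronuclear migration or later when covered, never waiting for younger ones.

Is a smaller deviation guaranteed? No, the evidence concerns one allele. She can check by comparing early and late mounts at the same measurement stage.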